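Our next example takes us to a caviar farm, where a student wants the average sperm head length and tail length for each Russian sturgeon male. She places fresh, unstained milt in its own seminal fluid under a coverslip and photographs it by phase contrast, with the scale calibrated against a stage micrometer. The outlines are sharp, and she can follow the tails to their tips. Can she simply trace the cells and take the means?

Recall when head size becomes untrustworthy in this fish. Diff-Quik swells the heads even after fixation, and plain eosin swells them too, so someone staining longer to reveal tails ends up measuring enlarged cells. That is the reason to choose Spermac for bright-field smears.

Now look at her preparation. No staining solution has touched these cells, and the optics supply all the contrast she needs. So yes, she can go ahead. She should trace head and tail on about 30 intact, well-focused cells per male and report each mean with its standard deviation.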